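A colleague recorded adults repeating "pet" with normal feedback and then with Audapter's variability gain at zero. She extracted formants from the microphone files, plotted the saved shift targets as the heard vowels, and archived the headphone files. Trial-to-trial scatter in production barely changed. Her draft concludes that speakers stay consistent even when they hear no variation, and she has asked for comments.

The "heard" points are requested values, and the headphone audio was never measured. Tracking and filtering errors can leave around half of natural deviation at gain zero, although each system needs its own check.

She should track both recordings independently offline over 40–60% of the vowel, convert F1 and F2 using 1200 × log2(F / baseline median), and take each trial's Euclidean distance. Each speaker's mean heard distance divided by mean produced distance shows what survived, and should be near 1 under normal feedback. Unless little survived, her conclusion concerns only partial attenuation.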